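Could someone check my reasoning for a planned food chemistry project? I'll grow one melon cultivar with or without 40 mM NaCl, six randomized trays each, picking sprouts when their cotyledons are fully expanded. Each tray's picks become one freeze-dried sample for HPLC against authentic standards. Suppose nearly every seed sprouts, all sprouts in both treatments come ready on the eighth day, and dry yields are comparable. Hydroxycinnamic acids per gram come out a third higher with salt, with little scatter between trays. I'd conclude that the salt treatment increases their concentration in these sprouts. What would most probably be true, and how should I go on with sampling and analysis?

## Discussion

I first wonder whether anything besides a response to salt could raise the figure by a third. Salt often delays germination, and phenolic levels change quickly as seedlings develop, so treatment can become confused with age or stage. Here both groups reach the same stage on the eighth day, which removes that worry. Nearly every seed sprouts, so I am not selecting a tolerant subset either.

Could the same amount of compound simply be sitting in less tissue? Freeze-drying removes differences in water content, and comparable dry yields argue against concentration through stunting. Accumulated salt adds a little mass, which would slightly lower the result per gram. Six randomized trays per treatment provide real replication and make a position effect unlikely.

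On the analytical side, hydroxycinnamic acids occur largely as conjugates or bound to cell walls, so an extraction can leave part of the pool unseen. That defines which fraction the claim covers, but it doesn't undermine a comparison between identically extracted samples. Authentic standards support the peak assignments, and I see little reason for this much salt to inflate ordinary HPLC absorbance peaks by a third. A modest rise in phenylpropanoids under mild salinity is also physiologically reasonable.

Most probably, then, the conclusion is right, and I would be fairly confident that 40 mM NaCl increases the measured hydroxycinnamic acids per gram of dry sprout in this cultivar under these conditions. I would go ahead as planned, harvesting at full cotyledon expansion, keeping one pooled sample per tray, and reporting the difference with its confidence interval using six replicates per treatment.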